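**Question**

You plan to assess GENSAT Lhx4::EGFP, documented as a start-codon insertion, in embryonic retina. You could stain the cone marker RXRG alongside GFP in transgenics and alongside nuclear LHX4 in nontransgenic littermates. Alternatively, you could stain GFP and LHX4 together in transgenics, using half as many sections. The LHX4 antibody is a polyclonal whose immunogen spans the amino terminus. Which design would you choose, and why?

**Model answer**

Comparing different animals might seem to risk an age mismatch, but littermates largely remove that concern.

The real issue is that the second design takes both its claim and its proof from cells containing the reporter. Evidence is weak whenever one fault could satisfy every test. A fragile drug milled with a carrier can pass three physical tests although much is gone, probably through heat and shear, because none measures intact drug. Here, an antibody that bound the reporter would give almost total overlap even in the wrong cells, exaggerating fidelity.

Choose the first design. Despite its description, this line is known to retain a short LHX4 fragment in frame with EGFP, and polyclonal recognition of it makes direct co-staining circular. Check your own antibody by looking for cytoplasmic staining that mirrors GFP, sequencing the junction, and staining cells that express the fusion. If it binds, discard any direct overlap. For GFP and native LHX4 separately, divide the number of cells also positive for RXRG by all labelled cells, and then by all RXRG cells. Do this at embryonic days 14.5 and 17.5, across which the native pattern changes. Matching fractions would support agreement between the populations, though not cell by cell.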